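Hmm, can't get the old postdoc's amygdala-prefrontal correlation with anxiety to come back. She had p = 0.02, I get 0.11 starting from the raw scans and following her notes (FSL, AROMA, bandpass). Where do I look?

Start with the participant list and group model, then the ROIs. Compare effect sizes too: with 50 people, those p-values correspond to correlations of about 0.33 and 0.23, a gap that a couple of participants could produce.

The quickest test is to put her per-person connectivity values, if they survive, through your model. If you get 0.02, the difference is in the imaging. Otherwise it's in the sample, scores or statistics. I'd check in this order:

1. The sample or model may differ. Match IDs, motion exclusions, covariates and anxiety scoring (state or trait, reversed items, missing answers). Check tails as well, since FSL contrasts are one-sided and your 0.11, if two-sided, would become 0.055.

2. The ROIs may differ. Use her actual masks if possible, because atlas threshold, hemisphere and signal dropout matter a lot in the amygdala. If the prefrontal region came from her own anxiety map, her p-value was optimistic.

3. Her notes may omit a denoising step. Look for white matter, CSF or global signal regression, and aggressive versus non-aggressive AROMA. The usual order is smoothing, AROMA, nuisance regression, then filtering. Also, fslmaths -bptf takes sigmas in volumes, roughly 25 and 2.5 for 0.01 to 0.1 Hz at a TR of 2 seconds.

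4. AROMA may have picked different components. MELODIC starts randomly, and FSL versions differ. The randomness needn't average out across participants, so a group correlation can shift without either of you making a mistake. To recover her particular run, reuse her melodic_mix and classified_motion_ICs.txt together if you can find them.

Her design.fsf, design.mat and FEAT logs record what actually ran, so hunt for those or email her. With any intermediate images, compare two or three participants stage by stage and find the first divergence.

If nothing survives, or the divergence starts at AROMA, rerun everything from the ICA onward with about ten seeds and a few defensible settings chosen in advance, and report the mean and range of effects for each setting. Don't stop at whichever version gives 0.02. If only an occasional run gets there, the finding is fragile and needs new data before you build on it.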